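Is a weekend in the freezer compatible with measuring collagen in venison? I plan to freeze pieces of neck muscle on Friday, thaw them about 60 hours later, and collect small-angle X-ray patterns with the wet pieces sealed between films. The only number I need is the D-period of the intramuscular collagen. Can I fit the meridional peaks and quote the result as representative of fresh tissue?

The standard route is to thaw, scan and fit at native positions, and its weakness is that freeze-thawing weakens the myofibril peaks. You only want collagen, so that costs you nothing.

Collagen measurements go wrong with embedding: paraffin and osmium with epoxy shorten the period, and, on limited evidence, Technovit 9100 removes the peaks from fixed muscle. Your pieces stay unembedded and wet, and freezing keeps the period within 0.25% over 72 hours.

Fit as usual, calculate D = 2πn/q for order n, and quote it as near-native.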